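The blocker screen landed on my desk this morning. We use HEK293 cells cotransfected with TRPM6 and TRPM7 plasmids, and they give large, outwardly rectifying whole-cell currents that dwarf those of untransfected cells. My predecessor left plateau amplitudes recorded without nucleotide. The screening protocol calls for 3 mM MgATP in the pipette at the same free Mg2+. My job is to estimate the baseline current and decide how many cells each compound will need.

The added MgATP deserves a moment's thought. With endogenous channels, I would have to lower my estimate, because native TRPM6 gives only about twofold protection. In mouse trophoblast stem cells the IC50 is near 3.2 mM, so this pipette solution would roughly halve the current.

My current comes from two plasmids, however. Overexpressed TRPM6/TRPM7 heteromers are the very preparation reported to be insensitive to MgATP, and the native curve does not apply to them. Halving my estimate would mean borrowing a number from the wrong system. Free Mg2+ could still inhibit, but it is already matched.

So I will take my predecessor's mean as the expected baseline and work out cell numbers in the ordinary way, from the scatter and the smallest block we care about. Each cell will reach its plateau before I apply compound, and I will express block relative to that cell's own current at +80 mV, with vehicle controls interleaved. Those routine baselines will also show whether my transfections behave like the earlier ones. The protocol stays as written.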